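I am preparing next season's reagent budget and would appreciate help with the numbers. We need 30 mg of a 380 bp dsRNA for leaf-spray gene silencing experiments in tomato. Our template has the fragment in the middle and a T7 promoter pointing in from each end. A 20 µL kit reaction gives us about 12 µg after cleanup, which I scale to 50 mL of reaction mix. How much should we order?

Yields like yours arise when polymerases transcribe one target from opposite ends, probably obstructing each other. Redesign before ordering. Use two outward-facing promoters, each reading its own target copy, with the copies as direct repeats. Expect roughly three- to sevenfold more, implying about 7–17 mL. Follow each copy with three terminators, linearize in the backbone, and trim the product with RNase T1, which together give fewer apparent multimers than run-off transcription. The evidence is narrow, so run a pilot and divide 30 mg by its purified, full-length yield per millilitre.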